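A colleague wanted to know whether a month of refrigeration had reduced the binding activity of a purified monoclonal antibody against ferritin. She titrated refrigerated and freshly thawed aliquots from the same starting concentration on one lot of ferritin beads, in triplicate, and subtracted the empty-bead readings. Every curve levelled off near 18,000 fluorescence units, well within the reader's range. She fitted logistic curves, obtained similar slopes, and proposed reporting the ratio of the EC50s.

Her analysis is appropriate. EC50 becomes misleading when samples reach very different plateau heights, as polyclonal plasma can in bead assays. Each midpoint then refers to a different maximum, and a low curve can score as well as one a hundred times taller. Such data call for a readout that keeps height, such as the area under the curve.

Here, all the aliquots reach about 18,000 units. Half-maximal binding therefore means the same signal for each, and there is no difference in height for EC50 to discard. With similar slopes as well, the horizontal shift captures the comparison she wants.

She should go ahead and divide the refrigerated EC50 by the freshly thawed EC50. If both are expressed as reciprocal dilutions, a ratio below one indicates reduced binding activity, because the refrigerated material tolerates less dilution. She can calculate a confidence interval for the difference in log EC50 from independently prepared dilution series, transform it back to a ratio, and compare it with the laboratory's acceptance limits.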